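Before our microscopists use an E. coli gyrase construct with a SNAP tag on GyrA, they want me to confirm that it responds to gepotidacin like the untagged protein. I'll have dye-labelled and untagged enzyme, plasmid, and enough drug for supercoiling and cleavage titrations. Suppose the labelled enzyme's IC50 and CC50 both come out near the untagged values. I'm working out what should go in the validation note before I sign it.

Normally I'd overlay normalised curves and approve matching midpoints, but that would pass an enzyme that hardly cleaves in response to drug. A gepotidacin-resistant variant of E. coli gyrase does just this: its fitted IC50 and CC50 don't rise, yet its cleavage maximum collapses. Normalising conceals the loss, and IC50 only tells me about catalysis.

So I'll titrate both proteins to saturation at 100 nM holoenzyme, with 10 nM negatively supercoiled plasmid and 0–25 μM gepotidacin, for 20 minutes at 37 °C. I'll measure nicked DNA as a percentage of input, take off each protein's zero-drug value, and compare the plateaus.

Why would such a variant resist? Probably the drug traps fewer cleavage complexes, though a less active enzyme or batch could explain some of the drop. If my construct's plateau is low, I could match drug-free catalytic activity and retest at saturating drug, where a remaining gap would argue against a merely weak batch. My decision doesn't hinge on the explanation, since either way this material wouldn't be behaving like wild type.

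I'll sign only if potency and net plateau are both largely preserved.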